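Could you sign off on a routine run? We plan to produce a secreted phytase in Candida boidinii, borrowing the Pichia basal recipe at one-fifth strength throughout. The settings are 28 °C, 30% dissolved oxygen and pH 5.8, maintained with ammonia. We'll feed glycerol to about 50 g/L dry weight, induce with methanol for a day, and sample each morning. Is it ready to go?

One thing holds me back: you have scaled down a recipe without budgeting what the cells will draw from it. Plenty of carbon cannot compensate for another element running low, and the resulting poor output is easily taken for a property of the strain. Capable isolates of the skin yeast Malassezia, for example, can make little pigment on a bare agar, possibly because no sulfur is added.

In your vessel, the doubtful element is nitrogen. The initial ammonium is whatever it takes to neutralize the phosphoric acid, here about 70 mM, or enough for 12 g/L of dry cells. Further ammonia arrives only in response to acidity. Pichia grown this way can abruptly degrade everything it has secreted, possibly because it starves. Whether Candida does so needs checking, but you might wrongly dismiss it as a host.

For Pichia in one-fifth salts, the rule is to include about 5 g/L ammonium chloride from the beginning, as the product can disappear between daily samples. Adopt that starting dose, adding it before the pH adjustment. Run one unsupplemented vessel alongside, and take ammonium readings and reducing-gel samples every few hours from the glycerol feed onward. If the concern applies, the band should fade there and persist with the supplement, which you should then keep in the recipe.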